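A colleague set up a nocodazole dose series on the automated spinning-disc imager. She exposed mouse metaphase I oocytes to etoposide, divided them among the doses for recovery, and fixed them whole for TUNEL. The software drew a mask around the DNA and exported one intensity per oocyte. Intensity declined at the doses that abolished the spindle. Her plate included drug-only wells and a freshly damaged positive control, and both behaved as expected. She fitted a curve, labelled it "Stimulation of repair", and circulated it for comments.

The curve does not support its label, because the doses that remove the spindle also change how well damage can be detected. Bivalents that are damaged and then left without microtubules lose their organisation, and TUNEL can sink below the vehicle value with substantial damage still present. Restricted enzyme access is the inferred cause. An automated imager records that weak labelling just as any microscope would, and exporting one number hides the change in shape.

Neither control addresses this. Drug-only wells lack the damage, and the positive control lacks the recovery period. Validation has to use oocytes that were damaged and then recovered in nocodazole, as follows.

1. Repeat vehicle and selected doses with undamaged, freshly damaged and recovered samples at each. Set aside oocytes for spreads and comets.
2. Examine structure first. On spreads, count the proportions of cruciform bivalents and of normal SMC3 and SMC4 axes. Doses that differ from vehicle in structure cannot be ranked against it by TUNEL.
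3. Measure damage with alkaline comets, which use lysed cells and need no labelling enzyme. These also detect single-strand lesions, so a conclusion about double-strand breaks requires neutral comets as well.
4. Plot (recovered − undamaged)/(freshly damaged − undamaged) against dose, separately for each assay and replicate. This is the deciding comparison. Stimulated repair requires both curves to fall. If TUNEL falls while tails persist and bivalents lose their shape, damage is going unseen.
5. Check whether the chromosome-to-pole ratio of phosphorylated MDC1 rises after damage. Nocodazole impairs this recruitment, which argues against faster repair. Include taxol to see recovery with stabilised microtubules and less structural disruption.

Meanwhile, she should relabel the plot "TUNEL intensity" and note that the decline probably reflects under-detection. The present plate cannot establish a change in repair in either direction.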